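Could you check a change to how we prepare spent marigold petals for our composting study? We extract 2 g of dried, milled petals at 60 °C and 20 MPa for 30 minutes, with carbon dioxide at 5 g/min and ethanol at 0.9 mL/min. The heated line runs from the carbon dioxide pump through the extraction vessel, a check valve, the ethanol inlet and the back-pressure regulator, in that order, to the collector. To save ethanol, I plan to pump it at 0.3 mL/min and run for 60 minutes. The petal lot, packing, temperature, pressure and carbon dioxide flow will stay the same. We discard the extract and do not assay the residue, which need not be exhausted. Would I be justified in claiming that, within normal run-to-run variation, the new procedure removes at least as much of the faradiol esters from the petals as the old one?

Your claim depends on what the petals experience, so follow the line in the direction of flow. Carbon dioxide passes through the vessel, then the check valve, and only then meets the ethanol. If ethanol entered ahead of the vessel, cutting it to a third could weaken the solvent, and extra time might not compensate, a point on which labs report mixed results. In your arrangement, both the forward flow and the check valve keep it away from the petals. They are extracted with pure carbon dioxide in either procedure, and the ethanol just helps carry the extract through the regulator.

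With the same petals, packing, temperature, pressure and flow, the first 30 minutes of your new run therefore repeat the whole of the old one inside the vessel. You then pass another 150 g of carbon dioxide through the bed. That may remove plenty more of the faradiol esters or very little, depending on what remains accessible, but fresh solvent cannot put any back. Since you claim only to remove at least as much, you need neither an exhausted residue nor an assay.

Could less ethanol affect the vessel indirectly? Waxes and esters can deposit where carbon dioxide expands and cools, and a smaller rinse may clear the regulator less well. Material left there has already come out of the petals, and you discard it anyway, so poorer collection costs you nothing. A deposit would matter if it obstructed the line enough to disturb pressure or flow. With only 2 g of petals, a heated line and some ethanol still running, that seems unlikely, and it would show as a failure to hold your usual settings.

So yes, you are justified, and I am confident of that for any run that holds its pressure and flow. Describe it as an inference from unchanged extraction conditions and a longer run, since you have not measured the amount removed. Go ahead with the change, which cuts your ethanol use from 27 mL to 18 mL per run.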